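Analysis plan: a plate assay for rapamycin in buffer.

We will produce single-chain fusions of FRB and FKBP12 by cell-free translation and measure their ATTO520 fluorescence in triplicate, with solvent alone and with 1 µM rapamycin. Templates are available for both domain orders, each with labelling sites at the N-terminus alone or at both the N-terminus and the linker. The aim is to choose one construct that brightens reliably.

The primary candidate will carry one N-terminal dye followed by FRB, then FKBP12. Quenching requires contact, and this order puts four tryptophans near the dye instead of one. Doubly labelled chains will serve only as comparators, because the dyes may stay mutually quenched after binding, despite their usefulness in some antibody sensors. We will rank constructs by blank-corrected fluorescence with rapamycin divided by that with solvent. A dark baseline will earn no preference, since only released quenching gives signal. The supporting evidence is narrow, so the comparators will test our choice.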